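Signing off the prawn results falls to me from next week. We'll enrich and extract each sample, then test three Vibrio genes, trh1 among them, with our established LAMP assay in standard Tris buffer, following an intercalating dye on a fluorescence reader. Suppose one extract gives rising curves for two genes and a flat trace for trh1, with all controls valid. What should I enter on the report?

I should enter two genes as detected and trh1 as not detected. I would hesitate if this were a low-buffer reaction judged with a pH indicator, since a trh1 set can amplify from autoclaved shrimp extract without clearly shifting the colour. Our mix is buffered, though, and the dye fluoresces on binding DNA, so the signal doesn't depend on acid building up. That particular miss cannot arise here, and I have no reason to order a second method for it. With the controls valid, I'll sign the report as it reads.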